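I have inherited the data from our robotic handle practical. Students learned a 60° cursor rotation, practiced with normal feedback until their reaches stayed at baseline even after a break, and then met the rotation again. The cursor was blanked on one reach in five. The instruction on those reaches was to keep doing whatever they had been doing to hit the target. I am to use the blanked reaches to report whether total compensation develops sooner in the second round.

Does remembered aiming spoil this comparison? It would if the blanked reaches were supposed to isolate implicit adaptation. People told to suspend a strategy may keep part of it, and because they aim much more at the start of relearning, that remainder can look like faster recalibration.

But these students were told to carry on as before, and I have been asked about total compensation. Nobody had to switch, and aiming belongs in the quantity I want. I don't need aim reports or a clamp. The stable baseline after the break also takes care of leftover adaptation.

I'll subtract each student's baseline bias and average the blanked reaches over an early window chosen in advance, cycles 3–7. Then I'll take round two minus round one and report the mean, its confidence interval, and a two-sided paired test. The last ten cycles will show whether the rounds finish alike.

If early compensation is greater in round two, I'll call it savings in overall performance, without assigning it to either component.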